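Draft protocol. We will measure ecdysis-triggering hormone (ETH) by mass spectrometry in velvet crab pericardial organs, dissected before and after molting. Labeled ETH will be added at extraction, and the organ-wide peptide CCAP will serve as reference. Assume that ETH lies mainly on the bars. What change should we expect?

Comments. Material is selected before it is measured, and whatever concentrates in the rejected portion will read low. Similarly, defatting a lipid extract with hexane removes some ceramide while sparing phospholipids.

Here, bars left in the crab would remove ETH while largely sparing CCAP, and the labeled standard arrives too late to notice. If more bars are lost after molting than before, expect an apparent fall even without secretion.

In shore crabs, losing these regions, which is easiest around the molt, can masquerade as about 95% depletion. CCAP is no safeguard, since a recovery control must sit where the target sits. The size of the error in velvet crabs needs checking.

1. Compare whole and deliberately trimmed organs from one stage.
2. Score every organ's bars before extraction.
3. Estimate the change from complete organs only.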